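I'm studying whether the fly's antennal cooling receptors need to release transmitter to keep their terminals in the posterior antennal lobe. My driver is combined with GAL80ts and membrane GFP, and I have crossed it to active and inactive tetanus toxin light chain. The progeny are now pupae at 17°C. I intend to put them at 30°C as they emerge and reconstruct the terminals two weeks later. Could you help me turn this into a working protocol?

Smaller terminals after that treatment could be reported as a need for transmission when the axons were simply injured. The light chain can harm axons even if expressed only in adults, and both youth and strong expression make this worse. Your inactive line won't resolve the ambiguity, since it lacks both the silencing and the damaging activity.

Use the incubator to deliver as little toxin as will do the job.

1. Leave the emerging adults at 17°C for about eight days so that they become less vulnerable.
2. Move both genotypes to 27.5°C, and dissect about four days later.
3. Have someone unaware of genotype score beading, fragmentation and axon loss. If these appear, increase the age or reduce the temperature or duration.
4. In parallel flies, image cooling responses in downstream projection neurons to make sure output is blocked.
5. Compare raw terminal volumes under the gentlest condition that passes both checks.

These settings derive from a single olfactory neuron class and do not guarantee healthy axons, so treat your first batch as a pilot.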